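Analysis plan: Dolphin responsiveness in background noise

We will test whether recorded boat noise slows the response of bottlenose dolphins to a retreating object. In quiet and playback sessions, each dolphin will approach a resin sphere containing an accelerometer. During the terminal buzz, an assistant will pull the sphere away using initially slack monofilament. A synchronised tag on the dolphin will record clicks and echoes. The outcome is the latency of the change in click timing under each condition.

Time zero will be the apex of the V in the dolphin's own echogram, where the range to the sphere turns from closing to opening. Accelerometer onset is unsuitable because it includes slack uptake and rotation, which have little effect on a sphere's echo. These may add roughly 100 ms, potentially doubling latency, and differences in slack between sessions could pass for an effect of noise.

1. We will bandpass the audio to the dolphins' click band, compute the Hilbert envelope, and extract a segment after every click. Each will be drawn in decibels at its click time, one inter-click interval (ICI) wide, with range = sound speed × echo delay / 2.

2. Assistants will pull briskly so that the sphere outpaces the dolphin. Trials with gradual or obscured reversals will be excluded, and the remaining apexes marked by hand to about 10 ms.

3. Stimulus strength will be root-mean-square acceleration, after gravity removal, across the 500 ms following the first transient. We will check that it is similar between conditions, because stronger pulls tend to elicit large responses earlier.

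4. Within 500 ms of zero, we will calculate the proportion of positive ICI changes in 50 ms bins.

5. Chance will be estimated from 1,000 random trial pairings, each imposing one trial's interval from buzz start to zero on its partner's buzz. Each condition's latency will be the first bin after zero exceeding chance.

6. We will measure the accelerometer's lead on our apparatus. That dolphins overlook this early motion is an inference, so we will examine echo strength and slope throughout it for detectable changes.

7. The apex occurs when the sphere matches the dolphin's speed and can therefore understate latency. If retained turns are rounded, or responses appear at or before zero, we will additionally report latency from the first slope change.

Conclusions will apply to fast escapes only.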